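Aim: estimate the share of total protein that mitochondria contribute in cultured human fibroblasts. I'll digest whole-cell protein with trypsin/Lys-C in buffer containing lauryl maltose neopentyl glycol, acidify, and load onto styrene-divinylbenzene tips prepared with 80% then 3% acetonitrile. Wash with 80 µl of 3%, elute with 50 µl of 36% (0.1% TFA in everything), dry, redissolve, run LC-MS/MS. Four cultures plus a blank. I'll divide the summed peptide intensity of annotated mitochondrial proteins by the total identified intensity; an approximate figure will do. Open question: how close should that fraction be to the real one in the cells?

Because the result is a ratio, a handling step matters only if it treats mitochondrial peptides differently from the rest. The surfactant helps solubilise membrane proteins and limits adsorption while sparing the proteases. Acidification stops digestion and promotes retention, and the 3% wash loses a few very hydrophilic peptides with no obvious preference for any organelle.

The 36% eluent is more selective. It leaves most of the surfactant on the tip, along with some very hydrophobic peptides, and drying and redissolving can lose a few more. This could penalise inner-membrane proteins. However, most ordinary tryptic peptides elute by that strength, and much mitochondrial mass consists of soluble enzymes, chaperones and exposed subunits such as those of the ATP synthase head. Membrane proteins also yield peptides from their loops, and other compartments lose hydrophobic peptides too. Halving the estimate would require losing half the mitochondrial signal over and above the general loss. A rough differential loss of 10% is more plausible, and would only turn a true 7% into about 6.3%.

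Summed intensity is also an imperfect measure of mass, since peptides differ widely in ionisation and detectability. Across hundreds of proteins much of that variation averages out, and longer proteins contribute more peptides, as a mass estimate requires. The remaining bias is likely to undercount small and deeply embedded proteins modestly.

The fraction should therefore be a sound approximation, probably slightly low and, as a rough estimate, within 20 to 30% of the true value in relative terms. Protease, keratin and bovine serum contaminants should be excluded from the total, and a curated mitochondrial list used for the numerator. The elution does not need changing for this purpose.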